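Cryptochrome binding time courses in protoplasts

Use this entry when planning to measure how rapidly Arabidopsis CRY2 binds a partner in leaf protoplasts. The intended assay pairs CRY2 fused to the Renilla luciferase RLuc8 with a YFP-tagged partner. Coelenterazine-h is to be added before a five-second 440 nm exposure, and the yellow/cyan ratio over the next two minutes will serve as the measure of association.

1. Replace the 440 nm source with a 490 nm band that omits it. The original exposure dims the RLuc8 reaction for as long as two minutes and raises an ERK sensor's ratio in HeLa cells, so here it could pass for binding. Moving off peak avoids that effect, whatever the underlying chemistry proves to be, and still activates CRY2.

2. Try 100 ms at 55 µW/cm² first. This recruits CRY2 in mammalian cells, although protoplasts may require adjustment.

3. Image mCherry-CRY2 moving to membrane-targeted CIBN, using cytoplasmic constructs. This establishes activation independently of BRET.

4. Illuminate protoplasts expressing an RLuc8-YFP fusion without CRY2, with substrate added. Log cyan, yellow and their ratio from baseline to three minutes after exposure. A change here cannot represent CRY2 binding its tagged partner.

5. If that ratio changes, decrease the dose and repeat steps 3 and 4, because a gentler pulse must still operate the photoreceptor.

6. Record partner binding with the 490 nm pulse that gives recruitment and a stable control ratio.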